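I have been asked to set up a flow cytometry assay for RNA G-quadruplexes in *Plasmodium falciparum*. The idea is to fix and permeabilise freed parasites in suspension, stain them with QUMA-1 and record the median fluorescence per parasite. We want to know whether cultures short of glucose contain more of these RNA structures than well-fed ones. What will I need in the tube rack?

The cytometer will add up fluorescence from the whole parasite, nucleus included. On fixed, air-dried slides of this species, much of the QUMA-1 signal looks nuclear and is DNase-sensitive, so total brightness overstates RNA. That evidence is limited and qualitative, and I must check whether it holds in suspension. I'll split each sample into DNase, RNase and buffer-only tubes before staining, confirm DNA digestion with DAPI, and compare matched stages at identical settings. I'll count only signal that is lost with RNase and survives DNase as candidate RNA quadruplexes.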